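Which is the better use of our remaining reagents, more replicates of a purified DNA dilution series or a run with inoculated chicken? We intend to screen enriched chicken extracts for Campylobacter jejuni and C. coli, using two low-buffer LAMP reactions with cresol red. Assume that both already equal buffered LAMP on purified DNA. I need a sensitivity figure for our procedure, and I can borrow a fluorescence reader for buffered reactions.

Most people would repeat the DNA series, since it is quick and tidy. However, it cannot show whether the dye reports amplification in a food extract. In spiked, autoclaved shrimp, a Vibrio primer set that does well on purified DNA can make product while xylenol orange stays unconvincing. The evidence goes no further than that system, but the same behaviour in your assay would pass contaminated chicken.

For each species, inoculate target-free meat in replicate, in tenfold steps from 1 to 10,000 CFU per 2.5 g, alongside uninoculated controls. Use your normal Campylobacter enrichment and extraction. Divide each extract between the cresol red reaction and buffered LAMP (20 mM Tris-HCl, 65 °C, 75 min). Quote a separate limit for each species and readout, since one primer set may fail while its neighbour works.

A species with a poorer colour limit needs its negatives rerun in buffered LAMP. Even with equal limits, keep confirming negatives that matter until the methods also agree on naturally contaminated meat. Spend your reagents on the chicken.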